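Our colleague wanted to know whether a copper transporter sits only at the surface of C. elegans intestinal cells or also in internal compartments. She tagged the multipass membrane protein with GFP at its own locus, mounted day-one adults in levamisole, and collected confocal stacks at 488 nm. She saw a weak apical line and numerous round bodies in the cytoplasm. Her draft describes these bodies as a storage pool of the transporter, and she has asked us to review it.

The storage pool is not yet supported, because untagged intestines also contain round, fluorescent granules. More laser power would brighten those along with the GFP.

Her transporter is embedded in a membrane and the worms need not survive, which makes heat fixation a good choice. She should rinse adults in S medium without levamisole, leave minimal liquid, add about 1 ml of 95°C water, and cool promptly. She can try exposures from a few seconds to a minute and keep the shortest that extinguishes the granules. Membrane-anchored GFP generally stays bright and in place, whereas soluble or peripheral proteins often do not.

Support for the method comes from small sets of images, so she should image tagged and untagged worms, both live and fixed, on one day with identical settings. In granule-free regions, the apical signal should keep its pattern and brightness. Internal bodies that persist only in tagged worms would then support her interpretation. Heat rounds the lumen, so any apical-to-internal ratio also needs checking against live animals.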